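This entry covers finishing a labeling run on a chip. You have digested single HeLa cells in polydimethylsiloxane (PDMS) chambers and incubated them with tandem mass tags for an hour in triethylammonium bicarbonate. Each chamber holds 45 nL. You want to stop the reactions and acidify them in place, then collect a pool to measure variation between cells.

The customary hydroxylamine quench, followed by formic acid, can darken PDMS and generate bubbles that obstruct flow. Replace the quencher before altering buffer or pressure. Add 15 nL of 200 mM Tris, pH 8, to consume unused tag, and shake for one hour because chambers mix slowly. Then add 60 nL of 10% formic acid to reach 5%. The bicarbonate can remain. This advice rests on visual observations from a single platform, so confirm in a cell-free chip that chambers look equally clear before quenching and after acidification.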